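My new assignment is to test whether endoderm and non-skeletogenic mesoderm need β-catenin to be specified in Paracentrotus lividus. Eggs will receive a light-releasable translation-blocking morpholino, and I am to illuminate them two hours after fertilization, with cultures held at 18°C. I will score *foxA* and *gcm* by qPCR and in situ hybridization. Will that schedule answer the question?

I should think about when a delayed block misleads. It does so for skeletogenic genes, which stay near control levels by qPCR after release just 20 minutes into development, although blocking before fertilization removes them.

My markers belong to endoderm and non-skeletogenic mesoderm, however. Those tissues reveal their dependence with release as late as 4 hours. Two hours is comfortably inside that window, and I am working in the species and at the temperature where it applies.

I will therefore illuminate as scheduled, using 365 nm at 60 mW/cm² for 20 minutes, with the ordinary reagent validation. Irradiated uninjected embryos will show any effect of the light, and injected embryos kept dark will show any effect of the unreleased reagent. Collecting at 10 and 15 hours will let me separate failure to switch on from later loss.

If the markers vanish after release and persist in both controls, I will conclude that they need β-catenin. The two-hour schedule suits the question, and I am keeping it.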